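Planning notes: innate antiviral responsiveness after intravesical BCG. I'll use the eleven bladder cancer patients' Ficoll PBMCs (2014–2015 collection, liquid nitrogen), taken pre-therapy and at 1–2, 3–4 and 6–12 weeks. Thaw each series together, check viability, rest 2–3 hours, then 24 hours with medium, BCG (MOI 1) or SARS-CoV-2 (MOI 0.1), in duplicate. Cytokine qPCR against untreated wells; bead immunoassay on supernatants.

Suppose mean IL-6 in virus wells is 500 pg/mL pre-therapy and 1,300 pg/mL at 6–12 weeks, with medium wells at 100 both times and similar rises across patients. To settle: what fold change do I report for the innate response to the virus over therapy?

The response to virus is the IL-6 produced above the matched medium wells. That is 400 pg/mL before therapy and 1,200 pg/mL at 6–12 weeks. Dividing the raw concentrations gives 2.6, but includes background secretion in both terms.

One concern is whether adaptive memory could be mistaken for an innate response. Cells collected in 2014–2015 predate SARS-CoV-2 infection and vaccination, so neither could have intervened between visits. Cross-reactive T cells from seasonal coronaviruses may be present, but they are rare, and IL-6 at 24 hours comes mainly from monocytes. To explain an extra 800 pg/mL, their influence would have to grow substantially and consistently across patients during BCG therapy, which is unlikely.

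Long storage could also weaken monocyte responses. However, the baseline samples would have to lose about two thirds of their activity relative to the later ones. They differ in age by only weeks after years in liquid nitrogen, and each series is thawed together and checked for viability. The unchanged medium values also give no sign of differing stress.

Finally, therapy might raise the proportion of monocytes among the PBMCs. That proportion would need to roughly triple to explain the whole effect. A smaller shift could contribute, which limits claims about reprogramming of individual cells but leaves the measured responsiveness of the PBMC population valid.

The figure to report is a 3.0-fold increase in background-subtracted, SARS-CoV-2-induced IL-6 secretion by PBMCs, from 400 pg/mL before therapy to 1,200 pg/mL at 6–12 weeks.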